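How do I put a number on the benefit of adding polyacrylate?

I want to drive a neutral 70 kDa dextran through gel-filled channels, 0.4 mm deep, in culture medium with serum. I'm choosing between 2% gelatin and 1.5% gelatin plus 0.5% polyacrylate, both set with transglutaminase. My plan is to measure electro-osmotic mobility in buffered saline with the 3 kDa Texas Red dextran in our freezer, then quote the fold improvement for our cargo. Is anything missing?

The change that matters most is to add a 70 kDa tracer. Apparent mobility in these gels depends on dextran size, in opposite directions. In plain gelatin, expect the large dextran to travel at about half the speed of the small one. In the blend, expect it to travel about 1.5 times as fast as the small one. Your freezer stock could therefore understate the improvement for your cargo about threefold.

Not every lab gets the same result, so check this by running the sizes next to each other in your own gels.

1. Make up 3 and 70 kDa neutral fluorescent dextrans at 100 µM each. Include 10 kDa if that size interests you, since it won't necessarily fall between the others.
2. Work in your serum-containing medium. Mobility in gelatin is only a little over half as high there as in buffered saline, so saline would give you optimistic speeds.
3. Measure each gel's resistance R, and measure it again during long runs. Calculate the field as E = IR/L from the current I and channel length L. Around 1 V/mm is workable at your depth, though it may overheat thicker gels.
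4. Track the dye front with the field on, then for the same time with it off to estimate diffusion. Calculate μ = (v_on − v_off)/E, using at least three channels per gel for each tracer.
5. Check the dextrans for residual charge, which would add electrophoresis to their motion. If mobility varies with size, call it tracer transport, because it can't simply be read as the fluid's velocity.
6. Divide the blend's mobility by the gelatin's separately for each size. A shared ratio is justified only if these agree within error.

For your cargo, quote the 70 kDa ratio measured in culture medium.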